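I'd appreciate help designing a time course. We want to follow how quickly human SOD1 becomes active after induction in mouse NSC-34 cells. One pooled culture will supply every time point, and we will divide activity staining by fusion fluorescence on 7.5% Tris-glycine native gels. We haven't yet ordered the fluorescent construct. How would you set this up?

People usually worry about uneven transfection across time points, but your single pool takes care of that.

I would think instead about measuring an introduced protein among its resident relatives, with only migration to tell them apart. When two forms travel together, the one being studied inherits both signals. In infected macrophage-like cells, two similarly sized pieces of the death protein gasdermin D can be read as one, exaggerating the amount of the pore-forming piece.

Your cells contain active mouse SOD1 before induction begins. Any spillover would weigh most at early times, when there is little fluorescence to divide by, and the human enzyme would seem to mature sooner than it does.

Order SOD1-tdTomato. It resolves from mouse SOD1 on your gel, whereas SOD1-EGFP migrates too close for accurate densitometry and is best kept for imaging and denaturing immunoblots. Include untransfected cells and an inactive G85R fusion. Scan each gel before staining with NBT/riboflavin, and align the images. If either control clears where the fusion runs, adjust the gel percentage or run length before collecting the full series.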